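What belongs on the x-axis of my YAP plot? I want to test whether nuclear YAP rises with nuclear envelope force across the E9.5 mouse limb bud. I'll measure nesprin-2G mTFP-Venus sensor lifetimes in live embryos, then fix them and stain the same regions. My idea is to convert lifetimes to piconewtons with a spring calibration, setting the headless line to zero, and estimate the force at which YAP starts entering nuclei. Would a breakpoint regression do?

The regression cannot give you a threshold in piconewtons, because that axis has no verified zero. Although headless controls normally show more FRET, this sensor has a shorter donor lifetime than its control in mouse limb bud. It shortens again when contractility is blocked. You would be assigning negative forces to nuclei that still have tension to lose.

Build a relative axis instead. In the same sessions, image donor-only embryos for zero FRET, plus sensor and headless embryos given vehicle or 5 µM Y-27632 for an hour of roller culture. Separate the very fast initial decay from the sensor lifetime when fitting. Check that the headless protein shares the sensor's localisation and reads evenly across your YAP regions, and judge the groups by their means, not their scatter.

The result that matters most is a drug-induced drop in the sensor with a steady control, which is what you should expect. With that in hand, plot YAP against each region's sensor lifetime minus that embryo's mean sensor lifetime, and quote any breakpoint in picoseconds on that relative scale.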